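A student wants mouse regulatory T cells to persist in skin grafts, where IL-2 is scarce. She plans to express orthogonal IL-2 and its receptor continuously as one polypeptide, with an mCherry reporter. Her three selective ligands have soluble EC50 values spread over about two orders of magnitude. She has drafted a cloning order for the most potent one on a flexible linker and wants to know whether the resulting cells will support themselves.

Question 1. What is missing from her order, and why?

She needs the two weaker ligands. Attachment favors binding but does not guarantee that receptors stay available, so a weak fusion may sustain cells while a potent one barely signals. Tight binding might promote early receptor degradation, although that is untested. She should also combine each ligand with several linkers long enough for the modeled span, because the preferred linker varies by ligand.

Question 2. How should she identify the best combination?

She should withdraw cytokine, keep starved and fed controls, and read phospho-STAT5 at first expression and around day three, including in untransduced neighbors. The deciding score is the mCherry-positive fraction on day five divided by that on day one. Bcl-2 and dye dilution should confirm any enrichment, since a construct can signal once and still fail.

Question 3. Could she simply order the weakest ligand instead?

No. A weak variant is a reasonable provisional favorite, but the evidence is thin and a ligand can be too weak. Only screening the series settles her choice.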